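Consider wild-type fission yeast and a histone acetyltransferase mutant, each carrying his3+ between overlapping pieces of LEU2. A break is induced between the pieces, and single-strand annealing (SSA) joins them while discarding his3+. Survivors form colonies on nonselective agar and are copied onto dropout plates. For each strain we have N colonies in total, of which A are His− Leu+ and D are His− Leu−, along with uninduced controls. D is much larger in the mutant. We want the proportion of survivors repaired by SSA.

A colony enters A only if two things happen: SSA builds the gene, and the cells grow visibly without leucine by scoring day. Let S be the number of SSA colonies and p their probability of passing that growth test. Then A = pS on average, and the familiar estimate A/N is right only when p = 1. A mutation that lowers p looks just like one that lowers S, however many replicates we count.

The remaining (1 − p)S colonies have lost his3+, so they fall into D together with any true end-joining products that lost it. The counts cannot separate these groups, but DNA can. Treat D as unassigned, recover at least 10–20 of its members per strain from nonselective agar, and sequence their junctions with parental and Leu+ controls. Intact LEU2 lacking the intervening DNA establishes SSA. Only an observed end-joining junction establishes end joining, and an amplification failure establishes neither.

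If a fraction f of those tested carry the SSA product, fD estimates the missing colonies, which gives

S/N = (A + fD)/N.

Correct this for uninduced background. Since f can run from zero to one, the answer can move by all of D/N, making f the decisive measurement. Give its binomial interval. When all n tested clones are SSA, the exact two-sided 95% lower limit is 0.025^(1/n), or about 0.83 for n = 20, so excluding a minor pathway takes more clones.

This endpoint says nothing about speed. For that, measure the rebuilt junction by qPCR over time and divide by each strain's late value, such as 24 hours. Product can form only after cleavage, and this division does not cancel slow cleavage. We must therefore also follow cutting, by qPCR across the break relative to an uncut locus. Report survival, timing and junction type as three separate quantities.

Why p can fall below one is unknown, and the evidence is limited to one reporter. Restreak verified SSA clones without leucine for longer, where recovery suggests a lag or reversible silencing. If sequencing gives f near zero, the formula returns to A/N.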